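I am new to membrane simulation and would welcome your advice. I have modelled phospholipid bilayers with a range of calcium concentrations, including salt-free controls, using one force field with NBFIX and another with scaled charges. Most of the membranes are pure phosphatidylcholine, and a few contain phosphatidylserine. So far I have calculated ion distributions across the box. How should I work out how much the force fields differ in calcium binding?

Build the comparison around which ions touch lipid oxygens. Your distributions cannot reveal this, because headgroups and water overlap and an ion can reach binding depth without shedding any water. NBFIX specifically weakens close contact, so on phosphatidylcholine similar distributions can conceal very different amounts of binding.

First, define the sites as all phosphate and ester carbonyl oxygens. Wherever there is phosphatidylserine, add its carboxylate oxygens, which calcium can favour under NBFIX.

Second, define contact by the first trough in the calcium–oxygen radial distribution function. It should be around 0.325 nm, but inspect both models and test that the count tolerates small adjustments.

Third, mark an ion as bound whenever its nearest site, allowing for periodic images, is inside that distance. Give it one mark however many lipids it touches. Average the marks per frame and divide by the lipids in both leaflets together.

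Fourth, find the concentration left in solution. In the water most distant from the membrane, divide calcium ions by water molecules and multiply by 55.5 M. Graph bound ions per lipid against this value, giving each simulation one point, and include experimental binding data where available.

Fifth, test the result. Individual ions should bind and escape many times, since a constant total can simply mean trapping. For pure phosphatidylcholine, obtain the α and β headgroup order parameters from S = ⟨3cos²θ − 1⟩/2, θ being the C–H bond's angle to the normal. Their departure from your controls reflects bound charge and can be set beside NMR values at the same bulk concentration. Expect NBFIX to respond too little.

Finally, judge the phosphatidylserine membranes separately. The evidence there is thinner and mixed, and NBFIX may bind as much as charge scaling or more. The order parameter test is also unreliable for that headgroup, so compare your own contact counts and durations at matched bulk concentration.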